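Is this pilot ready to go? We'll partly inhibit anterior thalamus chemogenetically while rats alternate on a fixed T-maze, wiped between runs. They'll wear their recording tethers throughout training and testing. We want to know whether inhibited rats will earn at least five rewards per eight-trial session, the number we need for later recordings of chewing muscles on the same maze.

A tether can disturb running, but yours will be familiar and present in both pilot and recordings. More interesting is that you impair one way of solving a task and count only successes. When another way takes over, the count understates the impairment. Partly silenced rats probably do this by using the appearance and texture of the arms. To test their memory, you would add pretrained trials with the maze rotated unpredictably between sample and choice.

Compensation only misleads, though, if you use the score to judge what the circuit contributes. You need to know how many rewards get eaten on this maze, and a pellet won by recognizing a scratch counts as much as any other. Run the pilot as planned, with the maze stationary and the dose and delay you'll use for recording, and count each rat's rewarded trials.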